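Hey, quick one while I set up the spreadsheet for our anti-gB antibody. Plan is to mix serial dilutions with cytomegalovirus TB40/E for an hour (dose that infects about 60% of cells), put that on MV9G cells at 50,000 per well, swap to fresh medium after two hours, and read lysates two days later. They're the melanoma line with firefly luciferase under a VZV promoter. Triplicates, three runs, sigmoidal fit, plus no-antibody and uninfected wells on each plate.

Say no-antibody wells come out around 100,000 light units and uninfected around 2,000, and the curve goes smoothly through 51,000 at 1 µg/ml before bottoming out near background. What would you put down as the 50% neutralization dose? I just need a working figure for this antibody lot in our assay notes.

The midpoint between 100,000 and 2,000 is 51,000, so your crossing is the correct background-adjusted halfway point. What matters is whether half the light reasonably represents half the infectivity.

Classical neutralization assays count sparse plaques or foci in permissive cells, relying on each count representing one surviving infectious unit. You are using a melanoma line with a promoter from another virus, so it has to report cytomegalovirus infection in a graded way. Cytomegalovirus immediate early proteins activate many heterologous promoters, and your 50-fold window and smooth fall to background fit an infection-dependent signal. Two days also leaves little time for this slow virus to spread, so the readout should mostly reflect the original inoculum.

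The other assumption is sparse infection. Infecting 60% of cells corresponds to about 0.9 infectious units per cell under a Poisson model, so some cells receive more than one. If light follows the number of incoming units, that causes no bias. If every infected cell gives the same light, halving the signal requires about 61% neutralization. With a Hill slope near one, that would put your figure roughly 1.6-fold above the concentration that halves infectious units, and less with a steeper curve. That is a modest difference for a working value tied to a stated inoculum.

I would put down a 50% neutralization dose of about 1 µg/ml, noting TB40/E on MV9G cells, about 60% infection without antibody, a one-hour preincubation and a 48-hour luciferase readout. Record whether the concentration refers to the virus and antibody mixture, and keep those conditions when comparing lots.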